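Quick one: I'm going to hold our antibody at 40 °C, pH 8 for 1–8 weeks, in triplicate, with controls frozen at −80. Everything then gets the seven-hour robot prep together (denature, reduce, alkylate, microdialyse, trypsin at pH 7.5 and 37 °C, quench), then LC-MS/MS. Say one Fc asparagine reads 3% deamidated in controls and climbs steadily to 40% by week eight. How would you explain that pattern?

I'll follow that asparagine through the experiment. In the stressed tube it sits in a folded Fc, warm and mildly alkaline, for weeks. Whenever the backbone flexes suitably, the next residue's nitrogen can attack its side chain, forming a succinimide that opens to aspartate or isoaspartate. The change is effectively irreversible, so it accumulates. In the control at −80 °C, almost nothing happens.

Then comes the prep, which is where I'd worry about creating the thing being measured. Once unfolded and cut into a peptide, the asparagine loses the protection of the fold and spends several hours at pH 7.5 and 37 °C before the quench slows the reaction. For a susceptible sequence, that could add roughly one to a few percent. But the controls go through the same seven hours, so they cap that contribution at about 3%. To explain the climb, the prep would have to deamidate more than ten times as much in the oldest samples, and after denaturation and digestion the peptide has no memory of how long it was stored.

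I also wonder whether the modified form could be recovered or ionised differently. That might shift the exact percentages modestly, but it wouldn't manufacture a steady rise from 3% to 40%.

So I'd read this as real, progressive deamidation of a susceptible Fc site during the hold at 40 °C and pH 8. The 3% baseline is some mixture of what the antibody started with and what the prep added, which these data can't separate. The intact fraction falls from 97% to 60%, meaning that about 38% of the initially intact sites converted. Assuming first-order kinetics, that is roughly 0.06 per week, or a half-life of 11 to 12 weeks under these conditions. The conserved PENNY peptide is the likeliest location, which your MS/MS assignment can confirm.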